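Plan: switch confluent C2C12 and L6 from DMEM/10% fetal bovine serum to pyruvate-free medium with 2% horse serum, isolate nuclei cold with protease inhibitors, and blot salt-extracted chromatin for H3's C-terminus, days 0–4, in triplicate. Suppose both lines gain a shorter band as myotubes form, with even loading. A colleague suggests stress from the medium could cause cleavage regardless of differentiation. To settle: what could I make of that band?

A shorter band recognised by a C-terminal antibody indicates H3 that has lost part of its N-terminus.

The medium change both induces differentiation and alters nutrition, so the time course cannot strictly separate the two. However, 2% horse serum is a routine, well-tolerated condition for these lines, and cells supplied with glucose and glutamine make their own pyruvate. Some myoblasts die after serum withdrawal, but mostly in the first day or two, and they largely detach and wash away. For stress to explain the band, damaged cells would have to supply appreciable chromatin and keep accumulating while myotubes form. An early band that tracked death would suggest this, whereas one that rises with fusion in both lines fits it poorly.

Cleavage during extraction is also conceivable, because myotubes could release more protease than myoblasts. Cold nuclear isolation with inhibitors makes this less likely, provided that cysteine proteases and metalloproteases are covered. Lysing a parallel dish directly in hot SDS would check it cheaply.

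The band is best read as N-terminal H3 clipping that accompanies myogenic differentiation in both mouse and rat cells. It does not identify the protease or show that differentiation requires clipping. To answer the colleague directly, separate day-4 myotubes from undifferentiated reserve cells by brief trypsinisation and blot both for H3 and myosin heavy chain. Both populations have experienced the same medium, and the band will most likely be enriched in the myotubes.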